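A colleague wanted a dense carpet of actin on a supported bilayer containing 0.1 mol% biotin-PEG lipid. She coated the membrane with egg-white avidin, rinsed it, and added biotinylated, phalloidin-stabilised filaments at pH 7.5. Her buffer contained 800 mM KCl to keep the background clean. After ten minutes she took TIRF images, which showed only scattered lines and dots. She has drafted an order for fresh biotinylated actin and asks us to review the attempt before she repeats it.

Blaming the actin would overlook the likeliest cause, which is the loading buffer. Positively charged avidin draws negatively charged filaments towards its binding pockets. High salt screens that attraction, and biotin's affinity cannot help a filament that never gets close enough. She should look in widefield for filaments hovering or waving from one anchor.

For the repeat, she should load at 50 mM KCl. She can add 10–100 nM actin with a cut tip, wait about ten minutes, and repeat until coverage stops rising. Five to ten chamber volumes of the same buffer will remove free filaments. If high salt is essential, she should use neutravidin, which works at either 50 mM or 1 M.

Her concern about background needs its own test, using a parallel chamber with biotin-blocked avidin. If many filaments stay there, she should switch to neutravidin.

The evidence for this advice is largely qualitative and mostly concerns 50 mM and 1 M. Loading her existing stock at 50 and 800 mM would check the diagnosis before she buys anything.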